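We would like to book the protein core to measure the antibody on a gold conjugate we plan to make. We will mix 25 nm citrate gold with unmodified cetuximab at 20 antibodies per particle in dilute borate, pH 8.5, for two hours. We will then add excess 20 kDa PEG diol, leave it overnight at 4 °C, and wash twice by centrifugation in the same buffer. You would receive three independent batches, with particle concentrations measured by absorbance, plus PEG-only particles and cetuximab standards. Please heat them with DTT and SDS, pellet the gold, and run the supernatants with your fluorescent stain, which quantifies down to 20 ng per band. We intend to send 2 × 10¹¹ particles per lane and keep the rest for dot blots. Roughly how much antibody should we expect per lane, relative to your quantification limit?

Twenty antibodies on each of 2 × 10¹¹ particles makes 4 × 10¹² molecules, or about 6.6 pmol. At roughly 150 kDa, that gives me a ceiling of 1 µg per lane. Reduction will divide it into about 680 ng of heavy chain and 320 ng of light chain, respectively 34 and 16 times our limit.

How much will bind? A 25 nm sphere has nearly 2,000 square nanometres of surface, leaving about 100 for each antibody. That is around a monolayer, so your input is plausible, though binding may be incomplete. Dilute borate near cetuximab's isoelectric point should favour adsorption. I would worry about overnight displacement if you were using PEG thiol, although results on that differ between labs. PEG diol, however, has no comparable anchor and should leave adsorbed antibody largely in place. Two washes should remove most free antibody, along with the excess PEG that could distort the gel. Particles lost during washing will not reduce the load, provided your absorbance readings are taken afterwards.

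I am less sure about recovery. The standards only have to unfold in solution, whereas your antibody must also let go of a metal surface. It can attach at many points, and cysteines exposed by unfolding and reduction can bind gold directly. Any chains that stay attached will leave with the pellet. On the other hand, DTT also binds gold and will be in enormous excess, while hot SDS disrupts the weaker contacts. I therefore expect substantial release, although I would not assume it is complete. Pelleting the gold removes the concern that it will quench the stain.

Even if only half the antibody binds and half of that is released, we would have about 170 ng of heavy chain and 80 ng of light chain. Overall recovery would have to fall to about 6 percent before the light chain reached our limit, and 3 percent for the heavy chain.

I would expect several hundred nanograms per lane, with each band roughly 4 to 30 times the limit, and I am fairly confident both will be quantifiable. Go ahead with 2 × 10¹¹ particles per lane, and report the result as antibody recovered per particle.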